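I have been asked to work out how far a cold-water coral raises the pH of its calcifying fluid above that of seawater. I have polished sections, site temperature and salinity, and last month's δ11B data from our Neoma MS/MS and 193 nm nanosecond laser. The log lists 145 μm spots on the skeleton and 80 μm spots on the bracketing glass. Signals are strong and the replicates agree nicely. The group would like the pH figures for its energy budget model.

Most people would put these tidy values straight into the borate equation. But agreement among replicates cannot expose an offset they all share, and the coral beam had over three times the area of the glass beam. With this equipment, that tends to push δ11B up. An extra 1‰ means several hundredths of a pH unit, so I would overstate how hard the coral works. Reasoning from plasma loading or older instruments, I would assume the values were low and adjust them further in the wrong direction.

So I need new measurements, in this order.

First, I will have the skimmer cone cleaned, as it should be between sessions, since deposits also shift the ratio.

Second, I will size the beam on the most boron-poor part of the skeleton, aiming for roughly 40 mV of 11B on 10^11 Ω amplifiers. Something in the 50–80 μm range at 4.5 J/cm² and 12 Hz ought to do.

Third, and above all, glass and coral get the same diameter, within 10 μm, and the same fluence, repetition rate and mode. So does our soft reference pellet. It will shed more material, but width is what needs to agree.

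Fourth, I want to see how large the problem is here. In a session that resolves less than 1‰, I will fix the glass beam and run a uniform carbonate in triplicate with narrower, equal and wider beams. I will plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)², expecting a plateau up to one and then a rise. Repeating this with transects will test for down-hole effects. The curve cannot rescue last month's numbers, because the effect is thinly documented and its slope differs between materials.

Fifth, I will compare secondary standards spanning the coral's textures and B/Ca with their accepted values. Once the offsets sit within combined uncertainty, with no dependence on signal or B/Ca, I can calculate pH.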